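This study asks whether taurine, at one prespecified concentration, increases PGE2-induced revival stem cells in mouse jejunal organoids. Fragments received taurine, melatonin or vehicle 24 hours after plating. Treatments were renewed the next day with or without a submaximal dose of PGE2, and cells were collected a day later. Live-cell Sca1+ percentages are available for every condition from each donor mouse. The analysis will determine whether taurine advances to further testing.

The standard analysis estimates a treatment interaction, which can miss enhancers first added around Day 3, when spontaneous YAP activity is waning but PGE2 controls still respond. Here, dosing began at 24 hours, well inside the roughly 72-hour active period, so the standard analysis applies unchanged.

We will calculate (taurine with PGE2 − PGE2) − (taurine − vehicle) per mouse and report the mean with its 95% confidence interval. A reproducibly positive interaction advances taurine. Provided melatonin potentiates, an interval excluding a useful effect will count as a negative at this concentration.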